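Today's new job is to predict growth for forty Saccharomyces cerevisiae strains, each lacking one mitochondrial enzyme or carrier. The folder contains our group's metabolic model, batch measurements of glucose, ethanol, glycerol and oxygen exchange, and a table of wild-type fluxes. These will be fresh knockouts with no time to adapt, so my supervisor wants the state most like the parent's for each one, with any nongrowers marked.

A flux table like this comes from fitting measured exchanges to reaction equations, and each entry counts how often an equation runs as written. Had the curator tripled its coefficients, that entry would be a third as large. If I add up flux deviations, as MOMA does, I inherit those arbitrary weights, and they could change which strains I mark dead.

I need the amount of each metabolite produced per unit time, which survives any such rewriting. That means MiMBl. I'll make the model and reference w one-directional by splitting reversible steps, then set tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ for all internal metabolites, cofactors too, where S holds the coefficients. With each knockout's reactions shut, I'll minimize Σₘ|tₘ(v) − tₘ(w)| under Sv = 0 and the bounds, and report the biomass range at that optimum.

I must watch for split pairs running together and padding turnover. A rescaled copy, with bounds and reference adjusted, should reproduce my growth values. Four exchange rates won't fix mitochondrial fluxes, so I'll also try alternative fits and flag any verdict that flips.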